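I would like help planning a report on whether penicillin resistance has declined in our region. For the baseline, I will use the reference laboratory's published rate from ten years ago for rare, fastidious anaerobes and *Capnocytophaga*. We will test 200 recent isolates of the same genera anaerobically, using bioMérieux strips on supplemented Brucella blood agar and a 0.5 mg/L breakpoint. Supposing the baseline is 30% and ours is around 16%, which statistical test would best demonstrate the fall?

Before choosing a test, make sure that the two rates measure the same thing. In this mix of organisms, strips miss about half of the penicillin resistance detected by agar dilution. If the baseline came from agar dilution, a fall of the size you suppose could appear with no change in the bacteria. Neither a small p-value nor a narrow confidence interval would expose that bias.

I would proceed as follows.

1. Find the baseline's method and breakpoint. Both periods need to be classified at the same breakpoint. If the old figure came from strips, it is also a probable underestimate, and its susceptible isolates need retesting too.
2. Run your strips, then send every susceptible isolate forward to agar dilution. This is the essential step, because confirming only resistant isolates cannot recover those that were missed.
3. Make Brucella agar with 5% sheep blood, 5 mg/L hemin and 1 mg/L vitamin K. Add penicillin in doubling dilutions on both sides of 0.5 mg/L, and keep drug-free plates as growth controls.
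4. Apply about 100,000 colony-forming units per spot, with reference strains in each run. Read after 48 hours of anaerobic incubation at 35 °C. Continue to 96 hours if growth on the controls is poor.
5. Classify the results at 0.5 mg/L. Add the newly resistant isolates to those resistant by strip, divide by 200, and describe both stages in your report.
6. Compare this rate with the agar dilution baseline, giving the difference in proportions and its confidence interval. Show the counts by genus as well, since a changed mix could also move the total.

Please do not double your 16% to save work. The gap varies among genera and may differ between laboratories, so it is not a conversion factor. Make no claim of a decline unless it remains after the retesting.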